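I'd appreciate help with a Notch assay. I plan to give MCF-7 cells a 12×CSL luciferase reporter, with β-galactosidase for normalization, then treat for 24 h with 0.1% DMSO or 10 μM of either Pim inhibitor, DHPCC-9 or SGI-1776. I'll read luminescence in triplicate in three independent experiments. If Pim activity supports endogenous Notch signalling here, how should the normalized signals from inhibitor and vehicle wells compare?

A CSL reporter is most easily used in readily transfected cells driven by added ligand or the Notch intracellular domain. Here it must run on endogenous signalling, which requires receptors, ligands, cell contact and enough basal activity for a fall to be visible. MCF-7 cells express Notch receptors and Jagged ligands, grow in close contact and transfect adequately. With twelve CSL sites amplifying the response, the vehicle signal should sit comfortably above background. Luciferase also turns over within a few hours, so 24 hours allows ample time for reduced transcription to register.

Normalization assumes that treatment affects the two reporters similarly apart from its action on Notch. Pim inhibition can slow growth and translation, and 10 μM SGI-1776 may cause some toxicity. Dividing by β-galactosidase corrects for transfection and cell loss, although that enzyme is more stable than luciferase, so a general fall in protein synthesis could lower the ratio somewhat. Mimicking a clear pathway effect would take substantial suppression, which is less likely over one day in cells that remain attached and retain similar raw β-galactosidase values.

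Either compound could also interfere with luciferase itself. However, the inhibitors have unrelated scaffolds, and both would need to produce a similar artefact despite dilution during washing and lysis. That is unlikely, and a constitutive luciferase control would check both this and any general effect on expression.

If Pim activity supports endogenous Notch signalling, normalized luminescence should be lower with both DHPCC-9 and SGI-1776 than with DMSO. With vehicle set to 1, each should fall below 1, probably partially, since Pim would be modulating a pathway that ligand still activates. The two reductions need not be equal, and agreement in direction would support a Pim-dependent effect.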